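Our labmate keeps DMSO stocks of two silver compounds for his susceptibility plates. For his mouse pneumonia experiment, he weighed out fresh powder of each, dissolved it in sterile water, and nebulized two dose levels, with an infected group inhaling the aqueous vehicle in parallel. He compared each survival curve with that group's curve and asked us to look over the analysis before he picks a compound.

Check what actually went into the nebulizer, which here was powder dissolved in water. The DMSO stocks served only the plates. Had the mice inhaled DMSO with the silver, the solvent might have cut the high-dose benefit in a way that no drug-free control could expose, and he would have needed arms in both vehicles with separate shams. His animals received none, and his control matches their treatment. He should keep his comparison, report each survival advantage with its confidence interval, and choose a compound on that basis.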